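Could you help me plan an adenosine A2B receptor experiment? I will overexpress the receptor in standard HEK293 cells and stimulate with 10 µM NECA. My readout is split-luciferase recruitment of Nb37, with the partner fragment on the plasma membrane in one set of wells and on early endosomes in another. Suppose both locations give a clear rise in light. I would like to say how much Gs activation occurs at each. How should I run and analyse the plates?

The most important addition is a set of wells with Gq/11 blocked. A2B couples to both Gs and Gq/11, and under your conditions Nb37 reports a Gq/11-dependent signal at both locations. At endosomes, blocking Gq/11 removes most or all of the response, so an untreated trace could lead you to credit the wrong G protein. The sensor may bind Gαq/11, or downstream changes may affect the readout, but the cause is unsettled.

1. Prepare four groups for each location: inhibitor with NECA, inhibitor with agonist vehicle, DMSO with NECA, and DMSO with agonist vehicle.
2. Pretreat for 30 minutes at 37 °C with 1 µM YM-254890 or 0.1% DMSO. Leave these in for the entire measurement.
3. Include a known Gq/11 response, such as a calcium rise through a Gq-coupled receptor, and confirm that the inhibitor blocks it.
4. With substrate present, record a 5-minute baseline, add NECA or vehicle, and record for 30 minutes. Read every 30 seconds throughout.
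5. Normalise each well to its baseline and subtract the vehicle response from the same pretreatment. Discard the first 60 seconds after agonist in the endosome traces, when plasma membrane signal can bleed through.
6. Compare the whole curves at each location, since the extra signal can be early and short-lived. DMSO minus inhibitor gives a working estimate of the Gq/11 component, although the components aren't known to simply add.

The inhibitor also takes away any real effect of Gq/11 on Gs. If your claim rests on the endosomal signal that disappears, repeat in Gαs/olf knockout cells. A signal that survives there is independent of Gs, while one that is lost points to crosstalk.

Report both traces for each location, and use the YM-254890 trace as your Gs estimate, even if little is left at endosomes.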